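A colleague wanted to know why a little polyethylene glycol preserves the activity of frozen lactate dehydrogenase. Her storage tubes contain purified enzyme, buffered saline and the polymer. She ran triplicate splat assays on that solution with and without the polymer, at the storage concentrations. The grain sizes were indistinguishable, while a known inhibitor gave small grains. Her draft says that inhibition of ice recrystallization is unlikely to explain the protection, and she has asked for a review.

Her comparison supports the conclusion. A negative splat result can mislead when an additive protects frozen cells but is assayed without them, because cells may change how it behaves. In that situation, a reviewer should ask for cells with and without additive alongside the cell-free pair.

Here the material being stored is a purified enzyme. There are no cells in the tubes, and she has already assayed the same mixture that goes into the freezer. Adding cells would answer a question about a product she does not make.

She should finish the usual analysis by dividing mean largest grain size with polymer by the value without it, and reporting that ratio with its uncertainty across replicates. The known inhibitor shows that her assay could detect activity. The draft should state the polymer concentration and annealing conditions, and say that no inhibition was detectable under them. She can then move on to other explanations, such as reduced enzyme unfolding at ice surfaces. The review requests no additional groups.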